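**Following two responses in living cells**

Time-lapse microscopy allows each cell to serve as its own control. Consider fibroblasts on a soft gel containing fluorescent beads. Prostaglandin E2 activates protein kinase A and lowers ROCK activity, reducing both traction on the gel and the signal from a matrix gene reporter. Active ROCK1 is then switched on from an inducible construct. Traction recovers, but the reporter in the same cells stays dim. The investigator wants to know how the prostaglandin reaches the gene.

Recovery within the same cell seems to prove that ROCK signaling is back and that the gene must depend on something else. Yet only ROCK1 has returned. If the cells also express ROCK2 and the prostaglandin suppresses it, a leading explanation is that the two enzymes serve different outputs. Imaging more cells cannot settle this.

After confirming that both are present and inhibited, apply each of two distinct ROCK inhibitors without prostaglandin and look for dimming. Next, deplete the prostaglandin receptor and protein kinase A in separate treated cultures. A preserved signal puts the gene downstream of them, though not necessarily of ROCK.

The most informative experiment is selective depletion of each isoform, with the other verified intact and both responses recorded. Traction should track ROCK1 and the reporter ROCK2 if their tasks differ. Deplete both if neither matters alone. Agreement among these tests makes ROCK2 the likely link, and inducing active ROCK2 during treatment checks it. Prefer a different pathway if verified inhibition of both leaves the reporter bright, or if restoring both leaves it dim.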